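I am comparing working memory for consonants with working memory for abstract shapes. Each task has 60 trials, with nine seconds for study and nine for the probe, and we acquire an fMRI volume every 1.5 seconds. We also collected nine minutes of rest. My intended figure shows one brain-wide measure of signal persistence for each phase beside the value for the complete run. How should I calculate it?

Change the figure to regional maps, with segmented rest as the reference. Estimating persistence for such brief phases requires stitching trials together, which usually lifts the exponent above the complete run's value and towards that of segmented rest. Your planned bars could mostly display that lift, while averaging away the local effects you care about.

For every region, task and phase, concatenate the six volumes beginning at each onset, keeping trial order. Make the reference from sixty six-volume chunks of rest in shuffled order.

Next apply detrended fluctuation analysis. Take the running sum of each mean-centred series, remove quadratic trends in windows of s samples, and call the root-mean-square remainder F(s). The exponent H is the log–log slope across a shared, straight range of small windows.

Map consonants minus shapes within each phase, study minus probe within each task, and each condition minus the reference. Confirm that scrambling individual volumes returns H near 0.5.

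The lift is not established for every timing and may be absent in strongly engaged cortex, so report its size separately.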